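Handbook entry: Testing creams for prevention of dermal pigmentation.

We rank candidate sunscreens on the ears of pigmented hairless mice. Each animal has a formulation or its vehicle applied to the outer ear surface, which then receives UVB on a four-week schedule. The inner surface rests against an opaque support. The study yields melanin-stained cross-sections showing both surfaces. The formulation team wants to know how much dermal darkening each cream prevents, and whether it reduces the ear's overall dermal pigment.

1. Include a matched, vehicle-treated group that receives sham irradiation. This matters most, because the inner face cannot be assumed to stay normal. In C57BL/6J ears, repeated one-sided UVB can deplete shaded dermal melanin while leaving the total about the same. An outer-minus-inner score then shows roughly twice the real gain, and can overstate how much pigment a cream prevents.

2. Treat the opposite ear only as a supporting control, since systemic effects can alter its color.

3. Stain all groups together and use one threshold, so that batch differences do not pass for protection.

4. Draw separate epidermal and dermal outlines on both sides of the cartilage. Pooling layers could make an epidermal gain look like a dermal one.

5. Record positive area per millimeter of ear length alongside area fraction. Values per length can be summed, and UVB thickening does not dilute them.

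6. Average within each mouse, because animals are the independent units. For each irradiated group, call the outer and inner dermal means E and S. Call the sham equivalents E0 and S0.

7. Tabulate E/E0, S/S0 and (E + S)/(E0 + S0) with confidence intervals, then do likewise for the epidermis. This separates local darkening from net gain.

8. Read S/S0 first, because a baseline-adjusted ratio between faces is off by the factor S0/S. The shaded-face loss has been described by only one laboratory, and hairless mice may differ. The irradiated vehicle group provides your check.

9. Compare each cream with the irradiated vehicle group on all three measures. A lower E shows local protection, but only a lower E + S shows less dermal pigment overall.

10. Describe opposing changes with a steady sum as altered distribution, since neither pigment migration nor exact conservation follows from them. If shams are missing, label within-ear differences as asymmetry, because the normal level is unknown.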